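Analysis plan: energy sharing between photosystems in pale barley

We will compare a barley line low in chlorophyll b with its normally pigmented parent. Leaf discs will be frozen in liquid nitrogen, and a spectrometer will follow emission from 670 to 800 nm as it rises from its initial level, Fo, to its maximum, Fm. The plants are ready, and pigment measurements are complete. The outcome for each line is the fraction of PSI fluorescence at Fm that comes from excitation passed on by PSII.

In leaves at 77 K, PSII emission behaves as a smooth tail that outlasts the PSI band. Its share of the signal therefore falls and then grows again with wavelength. Because this light mimics spillover, detecting at the PSI peak or retreating to 760 nm and beyond would inflate our outcome. Steps 3 and 4 matter most.

1. We will give all leaves 30 minutes of weak far-red light. This sets State 1, which gives higher spillover than State 2.

2. On fresh, matched, replicate discs of each line, we will record the Fm spectrum and R = (Fm − Fo)/Fm at 690 nm and every 10 nm from 730 to 780 nm.

3. We will place each line's PSI channel at its lowest R. PSII has much the higher Fv/Fm, so this is where it contributes least. The expected position, near 750 nm, rests on few species and may differ in an antenna mutant.

4. We will estimate the remaining PSII share, γ, by fitting a, b and RI by least squares over 730–780 nm, where RI is the Fv/Fm of pure PSI emission:

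   γ(λ) = (a + bλ)/Fm(λ)

   R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI

   A second fit with a gently curved, declining tail will gauge model dependence.

5. We will accept a fit only if it reproduces the trough, puts RI below every measured R, and keeps γ between zero and R(λ)/R690.

6. At the chosen channel, we will calculate the spillover fraction as S = [R(λ)/R690 − γ]/(1 − γ). Since γ is inferred, we will also tabulate S for γ from 0 to 0.20. Intrinsic PSI fluorescence, Fm(λ)·[1 − R(λ)/R690], will be a secondary outcome independent of γ.

We assume that 690 nm emission is purely PSII, that neither photosystem's Fv/Fm varies with wavelength, and that intrinsic PSI fluorescence is constant during induction.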